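Reading hastily, I'd have said that a fungus hardly needs its sensor protein to respond to the fungicide fludioxonil, since mutants without it can still mount a stress response. But that happens at very high doses, through an unexplained bypass. At lower doses, the response depends on the sensor.

I could misread the Alix protein similarly. A mutated fragment still captures its partner, Gag, from cell extracts, so its binding seems unharmed. In fact, one of two attachments has failed and the other is holding on. The mechanisms differ, but both assays let something intact cover for something broken.

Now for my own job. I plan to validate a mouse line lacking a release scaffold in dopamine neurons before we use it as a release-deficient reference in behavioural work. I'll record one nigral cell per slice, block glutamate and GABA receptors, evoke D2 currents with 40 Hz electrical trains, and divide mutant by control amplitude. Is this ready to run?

I too am breaking one route and watching only the endpoint, where any other route would make the break look smaller. My trains resemble the excessive dose, because they also reach norepinephrine axons. Those axons are my second attachment: untouched by the deletion, they go on activating D2 receptors. I would judge the line leakier than it is.

So the plan needs an addition. This input is a small part of control currents but may be half of what my mutants retain. In both genotypes, I'll take a baseline and suppress it with the α2 agonist UK14,304, at 1 µM for about eight minutes. I'll follow with 1 µM idazoxan, which should restore the current if the drop isn't rundown. I'll judge the line on the ratio of UK14,304-resistant amplitudes.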